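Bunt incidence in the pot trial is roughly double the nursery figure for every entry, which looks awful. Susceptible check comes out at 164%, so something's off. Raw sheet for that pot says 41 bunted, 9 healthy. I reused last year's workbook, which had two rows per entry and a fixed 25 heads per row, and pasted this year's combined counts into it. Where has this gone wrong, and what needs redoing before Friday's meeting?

The workbook is dividing your combined counts by 25, the head count for just one of last year's rows. Your check confirms it: 41 divided by 25 gives 164%, whereas 41 out of the 50 heads counted gives 82%. That is a healthy level of infection for a susceptible check, and the pot trial shouldn't need repeating.

Before Friday, save a copy and make these changes:

- Calculate incidence as 100 × bunted / (bunted + healthy) for every pot. Don't simply halve the results, because that only works where there were exactly 50 heads.
- Clear out the old two-row layout, using one row per pot. Check that the paste hasn't shifted entry names or left last year's counts or blank-row zeros in the averages.
- Redo the means, statistics, charts and resistance classes. Rankings can change where head totals differ, and entries rejected on the inflated figures may now pass.
- Check the nursery figures too if they came from the same template.

Then work out a low, a middle and a high entry by hand from the raw sheets, and plot the corrected pot results against the nursery. The doubling should largely disappear, although pots can run somewhat higher because infection conditions are better controlled. If anyone already has the old numbers, send them the correction before the meeting.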